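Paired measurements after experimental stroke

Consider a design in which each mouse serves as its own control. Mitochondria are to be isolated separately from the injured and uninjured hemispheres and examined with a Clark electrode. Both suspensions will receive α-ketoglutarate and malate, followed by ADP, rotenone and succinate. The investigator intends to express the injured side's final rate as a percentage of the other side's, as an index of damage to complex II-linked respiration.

The α-ketoglutarate is still in the chamber when succinate arrives. Mouse brain mitochondria started this way respire on succinate roughly 40% or more below their rate after glutamate and malate, rotenone notwithstanding. Pairing does not guarantee that the loss cancels, because this start can erase a real gap of about a fifth. An injured hemisphere could therefore score close to 100%.

Start both suspensions with 10 mM glutamate and 2 mM malate, retain the later additions, and study α-ketoglutarate in separate aliquots. Calculate the damage index from the glutamate-started pairs.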